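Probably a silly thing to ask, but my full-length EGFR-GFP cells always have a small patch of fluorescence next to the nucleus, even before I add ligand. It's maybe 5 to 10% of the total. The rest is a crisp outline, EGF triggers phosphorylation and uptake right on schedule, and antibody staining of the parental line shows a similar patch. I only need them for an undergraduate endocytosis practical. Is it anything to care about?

No, that sounds normal, and your cells are fine for the practical. The patch is most likely newly made receptor passing through the Golgi, along with some in recycling endosomes, both of which sit beside the nucleus. The parental line has it too, and your tagged receptor reaches the surface and responds on schedule, so there's nothing to fix.

Just have the students photograph unstimulated cells first, so they don't mistake the patch for uptake. Ask them to follow the fading outline and the appearance of new puncta, using the same exposure throughout. Those are better measures than brightness near the nucleus, since internalized receptor also gathers there later.

Keep the conditions that already work for you. If you're still writing the handout, a typical schedule is a few hours without serum, then 50 to 100 ng/mL EGF at 37°C, with images at 0, 5, 15 and 30 minutes. Have the medium prewarmed, because dishes cooling on a classroom bench internalize much more slowly, and keep a fixed set of coverslips for any group whose time course goes wrong.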